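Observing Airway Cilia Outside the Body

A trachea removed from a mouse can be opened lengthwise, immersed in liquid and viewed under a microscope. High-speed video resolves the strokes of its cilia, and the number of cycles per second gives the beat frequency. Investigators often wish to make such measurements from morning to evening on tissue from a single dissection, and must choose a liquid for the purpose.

Supply both potassium and glucose. A bath of 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, held at 37.5 °C, maintains beat frequency in fresh mouse trachea for twelve hours. Added calcium, magnesium and buffer are unnecessary for this purpose. Phosphate-buffered saline seems more complete, yet without glucose it lets the cilia slow, while in plain saline they stop within hours.

Maintained beating is not steady beating. In the glucose bath, frequency increases by about a third, making time-matched controls essential. Because supporting evidence is sparse, measure this drift in your own preparation.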